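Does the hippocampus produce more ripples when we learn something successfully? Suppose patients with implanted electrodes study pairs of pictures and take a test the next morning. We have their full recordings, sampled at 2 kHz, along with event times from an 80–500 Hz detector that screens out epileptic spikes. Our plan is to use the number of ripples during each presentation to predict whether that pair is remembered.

Before you fit anything, ask what your predictor contains. The hippocampus also makes gamma bursts, and a brief one at 65 Hz has a spectral tail that reaches into the detector's band. The spike screen lets it pass because it really oscillates. If a fifth of your detections are like that, and gamma increases with successful learning, you could announce a ripple effect that belongs to gamma.

So give every event a measured frequency. Take a second of raw signal centered on it, run a Stockwell time-frequency transform, and read the spectrum where the detection envelope crests. With line noise handled, search from 60 to 500 Hz, and check that a dip separates the peak from slower activity. You need both the raw signal and the wider search. Normalizing to background won't substitute for either.

Now count three things per trial: gamma below 80 Hz, ripples from there to under 250, and fast ripples from 250 to 500. Enter them separately in your memory model. Perhaps ripples will still predict recall, but now you can tell whether the claim is about ripples at all.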